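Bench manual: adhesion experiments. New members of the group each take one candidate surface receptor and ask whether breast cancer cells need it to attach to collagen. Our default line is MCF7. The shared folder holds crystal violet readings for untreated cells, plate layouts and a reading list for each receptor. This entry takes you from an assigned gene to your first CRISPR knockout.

Order guides only after showing that the line expresses your receptor. Deleting a silent gene wastes weeks, and differences between clones can then pass for a phenotype.

1. Gather untreated or vehicle samples from several MCF7 RNA-seq studies on other topics, because their publication did not depend on your gene. Flag doubtful cell identities.
2. Divide the receptor's value by the protein-coding total and multiply by 1,000,000. Compare orders of magnitude, since counts, FPKM and TPM treat length differently.
3. Look up TBP in each sample. A zero means little unless this modest housekeeping transcript is well detected.
4. Change the plan if the receptor stays below roughly one part per million, even if someone has published a knockdown. Relative qPCR conceals faint starting levels, and antibodies can bind other proteins.
5. Measure RNA and protein in our cells on collagen, alongside alternative lines, because stocks and conditions affect expression. Use a validated antibody, and be wary of Ct values in the mid-thirties or about five or more cycles after TBP.
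6. Edit a line with clear expression, so that there is something to lose.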